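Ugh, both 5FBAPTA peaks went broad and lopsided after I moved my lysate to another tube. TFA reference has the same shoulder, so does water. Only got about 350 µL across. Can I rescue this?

Yes, very probably. The same shoulder on 5FBAPTA, TFA and water means the field is uneven, and your lysate is most likely fine. In a standard 5 mm tube, 350 µL gives such a short column that its ends sit near the coil and distort the field beyond what the shims can easily correct.

The simplest fix is to bring it to 550 to 600 µL. Use matching buffer with no added calcium and the same D2O fraction, rinsing the old tube with it first to recover what you left behind. Mix well, flick or gently spin out bubbles, and set the depth with the gauge. Allow five to ten minutes for the temperature to settle, load a good standard shim file, retune and run gradient shimming. If shimming by hand, work on Z1 and Z2 first, since Z2 errors give lopsided lines. Judge progress on a single-scan water spectrum and start the fluorine run once that line is symmetric.

Dilution leaves about 60% of the concentration, so allow up to three times as many scans. It can also change the bound-to-free ratio, particularly if the buffer carries trace calcium. If that ratio is your measurement, or signal is already scarce, keep the sample undiluted and use a D2O-matched Shigemi tube, which works well with about 300 µL provided no bubble sits under the plunger. A 3 mm tube with about 180 µL also shims well, at some cost in signal. With neither available, centre the liquid column on the coil and reshim, accepting a somewhat poorer line.

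If the shoulder survives at full height, look for debris, spin the lysate for five minutes in a cold microfuge and move the supernatant to a tube you trust, as the new one may be flawed. Use a long glass pipette to limit further losses. A little remaining asymmetry is tolerable: as long as the two peaks are separate, integrating each in full, shoulder included, still gives a usable ratio.

If you are measuring calcium uptake in red cells, record at 37 °C and also count any broad peak about 7.3 ppm downfield of free 5FBAPTA as bound. It is probably the calcium complex attached to protein, and it disappears into the baseline at 20 °C.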